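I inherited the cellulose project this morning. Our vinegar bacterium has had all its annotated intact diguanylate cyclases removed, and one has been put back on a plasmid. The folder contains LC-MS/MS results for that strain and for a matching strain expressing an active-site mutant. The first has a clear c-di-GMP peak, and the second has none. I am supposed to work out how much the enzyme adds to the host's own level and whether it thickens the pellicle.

A measured pool reflects everything that makes or destroys c-di-GMP in the cell, and a protein can affect that balance without catalyzing anything. The mutant might pair with a surviving cyclase or encourage breakdown. My host could therefore be near wild type, with the dead protein responsible for the missing peak. Clean replicates and a good blot wouldn't tell me. For now, I can only say that the enzyme produces c-di-GMP and the baseline is undetermined.

Above all, I need the host with empty vector. I'll grow it beside both existing strains and wild type with empty vector, using identical inducer, antibiotics and harvest phase.

Active minus empty answers the question I was given. Mutant minus empty shows what the dead protein does. Active minus mutant addresses catalysis, though it could inflate the gain. I'll measure pellicles from all four, since the mutant might alter those too.

Missing peaks go in as below the limit. If only the mutant is undetectable, baseline divided by limit is its minimum fold reduction. If the empty-vector host is also blank, I'll write "no detectable accumulation under these conditions" and state the limit.

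What if the host has a pool? Our deletions skipped pseudogenes, so I'll look there for catalytic domains surviving beyond a stop or frameshift, and for nearby alternative starts. I'll express candidates through to the intact ortholog's stop, tagged at both ends to catch fragments, and compare them with empty vector and versions lacking the domain. That only shows capability. Positives must then be deleted from the host and compared with their immediate parent.

Finally, I'll cross-check with a riboswitch reporter at several ages in static and shaken cultures. Support for both effects is thin and labs disagree, so I won't assume either until I've measured it here.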